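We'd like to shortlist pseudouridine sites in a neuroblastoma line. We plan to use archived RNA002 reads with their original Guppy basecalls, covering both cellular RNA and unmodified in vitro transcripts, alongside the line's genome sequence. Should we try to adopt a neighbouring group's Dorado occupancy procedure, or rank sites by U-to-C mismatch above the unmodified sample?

Inherited variants could mimic modification, but your genome sequence lets you remove them.

The other question is whether an error used as a signal still occurs in the system producing the data. It can disappear when chemistry and basecalling improve. On RNA004, real pseudouridines may show almost no U-to-C mismatch, so occupancy is scored from Dorado calls minus the background for each 9-mer. Experience varies between labs, so check that with standards if you ever change kits.

Your reads, however, come from RNA002 and retain their original basecalls. Those are the conditions under which pseudouridine produces the miscall, and the RNA004 procedure doesn't apply to them.

Take the mismatch route. Align both samples identically, exclude variants, and calculate the C fraction at well-covered U positions. Shortlist sites that significantly exceed the unmodified transcripts, and rank them by that excess.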